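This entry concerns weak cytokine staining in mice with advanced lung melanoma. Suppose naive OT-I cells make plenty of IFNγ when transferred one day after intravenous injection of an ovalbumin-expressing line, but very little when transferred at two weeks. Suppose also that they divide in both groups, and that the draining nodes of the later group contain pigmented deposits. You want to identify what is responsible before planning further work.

The usual response is to blame the deposits, but the two groups differ in tumor age as well as invasion. Small, established lung nodules can give division with little IFNγ even when growth is stable and nodes are clean. Why is unresolved: dying injected cells may boost the early response, or established tumors may release suppressive factors. Not every lab sees the pattern, so test it as follows.

1. Repeat the experiment with a day 7 transfer between days 1 and 14, which is the most important change. Use 4 × 10^5 tumor cells and 2 × 10^6 dye-labeled T cells, and include unchallenged mice.

2. Run a noninvasive line, such as ovalbumin-expressing D5.1G4, on the same schedule. An aggressive line can enter nodes between days 7 and 14, while the assay is running. Remember that invasion may not be the only difference between lines.

3. Confirm recognition by staining CD69 at 24 hours in separate mice.

4. Harvest the rest five days after transfer. Restimulate for five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide, then read division and IFNγ. Stain IL-4, IL-5, IL-9, IL-10 and IL-17 in case the cells took another fate.

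5. Screen even unpigmented nodes by quantitative PCR for Trp2 relative to Gapdh. Set a background cutoff and spike 1, 10, 100 and 1,000 tumor cells into about 10^6 node cells. A negative result cannot exclude fewer than about ten cells. Confirm with three-day cultures.

If cells do not divide, investigate antigen supply. If the day 1 control fails too, check the assay with immunized mice. If day 7 IFNγ equals day 1, the defect is absent at that stage and invasion remains a candidate. If day 7 cells divide in negative nodes but make little IFNγ, stop treating the deposits as necessary for the failure.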